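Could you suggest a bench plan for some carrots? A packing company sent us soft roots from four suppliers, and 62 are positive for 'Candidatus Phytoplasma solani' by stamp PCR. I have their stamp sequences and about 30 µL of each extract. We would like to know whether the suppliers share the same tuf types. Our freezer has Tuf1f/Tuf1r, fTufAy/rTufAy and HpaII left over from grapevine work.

Order fusAF1, fusAF2, tufBR1 and TaiI now. Your current primers can miss almost half of infections in beet roots, where switching systems recovers most misses. Carrots may behave differently, so record what each system yields.

Run your usual nested PCR and look for about 940 bp. Wherever the band is faint or missing, skip the repeat and amplify the original DNA with fusAF1/tufBR1, followed by semi-nested fusAF2/tufBR1. This step matters most for getting every supplier represented. Find annealing temperatures with a gradient on a known positive.

Cut one aliquot of each product with HpaII at 37°C and another with TaiI at 65°C, since tuf-d otherwise passes for tuf-b. Read them on 8% polyacrylamide against tuf-a, tuf-b and tuf-d controls amplified with matching primers.

Sequence each multilocus genotype, a few random carrots per supplier and any tuf-b needing a b1 or b2 call. Align only the fTufAy/rTufAy region, and double-check tuf-d with a stamp genotype other than STOL. Carrots that fail both systems should stay in your results with their stamp genotypes.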